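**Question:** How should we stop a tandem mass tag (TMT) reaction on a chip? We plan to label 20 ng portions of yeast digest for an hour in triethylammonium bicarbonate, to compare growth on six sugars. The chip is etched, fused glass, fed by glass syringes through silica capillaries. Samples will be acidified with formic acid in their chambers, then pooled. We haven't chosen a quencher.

**Best answer:** Whenever bench chemistry moves into a device, check what the liquid will touch, since reagents that behave well against one surface may harm another.

TMT has such a case. Inside the silicone PDMS, the usual hydroxylamine quench followed by formic acid can darken channels and form bubbles that displace sample. The mechanism is unsettled, but the signs suggest polymer damage, and an hour with Tris is used there instead.

That incompatibility involves PDMS, and your entire fluid path is glass and silica. There is no silicone to damage, so start with the standard quench, but first confirm that a blank run stays free of bubbles, since acid might release gas from hydroxylamine even in glass. Add 5% hydroxylamine to a final concentration of about 0.3%, mix fully, and leave it for 15 minutes at room temperature. Then acidify, pool and desalt on C18.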